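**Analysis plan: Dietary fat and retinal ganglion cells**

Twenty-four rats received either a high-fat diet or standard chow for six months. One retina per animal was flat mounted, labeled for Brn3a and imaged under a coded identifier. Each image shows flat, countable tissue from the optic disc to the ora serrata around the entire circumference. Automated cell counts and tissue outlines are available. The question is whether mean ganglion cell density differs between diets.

The primary outcome will be whole-mount density, calculated as all labeled cells divided by tissue area, with the gaps at relief cuts excluded.

This measure becomes misleading when dissection removes different amounts of the thinly populated periphery from different eyes. Density then rises and totals fall in the less complete mounts, and comparison must be confined to a disc-aligned region that they all share. Here every retina is countable out to the ora serrata on all sides. Each outline already encloses the same anatomy, so no restriction is needed.

We will verify the automated counts against manual counts in central and peripheral fields before decoding the groups. Each rat will contribute one density. Diets will be compared with Welch's t-test, and we will report individual values, the difference in means and its 95% confidence interval.

Total cell number and retinal area will be secondary outcomes. Because the retinas are complete, totals can be compared directly. They will help distinguish a change in cell number from the same number of cells spread across a larger or smaller retina.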